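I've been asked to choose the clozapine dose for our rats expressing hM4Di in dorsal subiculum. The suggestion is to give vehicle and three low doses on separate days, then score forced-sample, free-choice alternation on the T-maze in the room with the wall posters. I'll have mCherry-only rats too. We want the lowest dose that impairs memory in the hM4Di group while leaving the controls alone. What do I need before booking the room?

First I need a task that responds to this inhibition. Ordinary alternation shows no clear deficit with the dorsal subiculum chemogenetically inhibited, probably because rats fall back on cues in the arms. I could pass straight over an effective dose and keep climbing until clozapine itself disrupted behaviour. The deficit appears when the maze turns between runs.

So I'll borrow the rotating cross maze and pretrain at eight trials a day, with twelve days stationary and four rotated. For a rotated trial, I start the rat from the south, force it east or west for food, lift it out, and turn the maze 90° or 180°, randomising angle and direction. I block whichever arm now points north, release from the south, and reward the side of the room opposite the sample. Stationary trials get equal delay and handling.

Both groups will receive vehicle and every dose on both versions, in counterbalanced order. I'll choose the lowest dose that gives a convincing virus-by-drug interaction on rotated trials while controls run and choose normally.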